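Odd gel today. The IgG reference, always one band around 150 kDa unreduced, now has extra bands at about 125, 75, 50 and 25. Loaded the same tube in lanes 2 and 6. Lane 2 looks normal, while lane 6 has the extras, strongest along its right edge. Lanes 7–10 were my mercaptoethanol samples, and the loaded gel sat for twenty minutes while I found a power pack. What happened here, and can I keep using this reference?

Your reference is almost certainly fine, and you can keep using it. Mercaptoethanol diffused sideways from lane 7 while the gel sat and partly reduced the IgG in lane 6. The same tube gave a normal band in lane 2, and the extras are strongest on the edge facing the reduced samples, so the change happened in the gel.

The sizes are just what you'd expect when only some of the interchain disulfides break. The 125 kDa band is IgG missing one light chain, 75 is one heavy chain joined to one light chain, and 50 and 25 are free heavy and light chains. You might also find a faint heavy-chain dimer near 100.

Next time, put reduced and unreduced samples on separate gels, or leave at least two lanes between them, filled with 1× nonreducing sample buffer to keep the lanes running straight. Bear in mind that many ladders contain reducing agent, so they make poor spacers. Have the power pack ready, load the reduced samples last and start straight away. Keep the gap even when you're quick, because mercaptoethanol also spreads during the run.

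If you're short of wells, reducing with 50 mM DTT usually causes less trouble, though I'd still leave one spacer. You can also add about 20 mM iodoacetamide to the unreduced samples before heating them at 70 °C for ten minutes. This blocks free thiols and limits the similar, fainter bands that heating alone can produce.

For today's gel, use lane 2 as your reference and leave lane 6 out of any purity estimate or densitometry. Lanes 7 to 10 are still valid, but be wary of unexpected small bands in lane 5 if it held an unreduced sample. You only need to rerun it if you want a clean picture or a result depends on those middle lanes.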